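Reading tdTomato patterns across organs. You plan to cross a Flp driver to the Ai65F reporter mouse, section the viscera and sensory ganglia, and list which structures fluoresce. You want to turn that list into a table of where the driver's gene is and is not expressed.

Fluorescence alone can mislead in both directions. Ai65F labels many gut, bladder and tracheal blood vessels without Flp, a pattern seen consistently in images but not quantified. With heterozygous TRPA1-FlpO, it also misses most dorsal root ganglion neurons that respond to a TRPA1 agonist, despite working well in intact vagal ganglia.

Image Flp-free mice with the same reporter copy number and settings. In each tissue, test labeled and unlabeled cells for transcripts or agonist responses. Credit the driver only with label the controls lack, and enter "not expressed" only where the independent test agrees.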